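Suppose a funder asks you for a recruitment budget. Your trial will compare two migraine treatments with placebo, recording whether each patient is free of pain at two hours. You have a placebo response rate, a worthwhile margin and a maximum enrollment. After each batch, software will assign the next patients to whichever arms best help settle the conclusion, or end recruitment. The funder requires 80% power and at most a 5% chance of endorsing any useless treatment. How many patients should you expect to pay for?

Most of you would check the error rates with all arms running to the end, switch on the adaptive rules, and report average enrollment. But you may be pricing an unacceptable trial. Dropping arms by expected loss, as this software does, can push familywise type I error above target even with the same total and final rule.

Why? The likely explanation, still untested, is that an arm can leave because it looks convincingly good. It remains eligible to win, and nothing corrects its lucky start.

So build a simulator. Each arm gets a Beta(1 + responses, 1 + failures) posterior. A decision names the treatments that beat placebo by your margin, and P is the highest posterior probability that any decision is right. For every allowed set of continuing arms, average the updated P over the next batch's beta-binomial outcomes and subtract today's P. Continue with the set that gains most.

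Now, the order matters. First, simulate one stage at maximum enrollment. You need adequate power and type I error to spare, or you must revise the size or margin.

Second, and this is the step to remember, allow dropping with the total fixed. Make both treatments equal to placebo, and lengthen the first stage batch by batch until familywise error is at most 5%.

Third, check power with the effect you hope for, saving each stage's gain and best decision in both scenarios.

Fourth, add stopping whenever the best gain is at most C/Q, the stage cost divided by the loss from a wrong decision. Replay your saved trials across a grid of values and keep the largest that satisfies both targets.

Finally, validate on new simulations. Five thousand give a standard error of about 0.3 percentage points near 5%. Their average enrollments under each scenario, alongside the maximum, go in your budget.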